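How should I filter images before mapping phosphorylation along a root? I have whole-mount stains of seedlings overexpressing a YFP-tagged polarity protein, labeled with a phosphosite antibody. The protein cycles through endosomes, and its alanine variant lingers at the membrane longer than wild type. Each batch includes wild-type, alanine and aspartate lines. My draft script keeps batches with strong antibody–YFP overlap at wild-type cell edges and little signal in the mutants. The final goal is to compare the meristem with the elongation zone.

The lingering alanine variant is the detail that matters. It suggests that phosphorylation accompanies leaving the membrane, so the phosphorylated protein may be a transient internal pool while the YFP-bright edges stay unstained. Your script could discard good batches and leave you mapping background. It may also penalize real antibody binding to the aspartate variant, whose epitope is immune to phosphatases.

I would rebuild the filter before comparing zones.

1. Check recognition on a single blot containing wild-type, phosphatase-treated, alanine and aspartate proteins. Many antibodies ignore mimics. If yours binds the mimic but barely binds the dephosphorylated and alanine forms, try the mimic as a positive for detection.

2. Follow the alanine clue by staining wild type with and without brefeldin A. Try 10 µM for 30 minutes, and confirm that YFP collects internally in both zones. The drug helps only where trafficking responds to it.

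3. Give the same treatment to the alanine line and to a knockout that also lacks relatives sharing the epitope. Verify that alanine roots lack YFP-associated staining, since endogenous proteins can contribute.

4. Segment edges and interiors separately, measuring antibody intensity and correlation with YFP in each.

5. Inspect mimic edges in both zones. Staining there argues that blank wild-type edges are not a penetration failure.

6. Derive cutoffs from these controls over independent batches. After validation, keep batches where mimic staining follows YFP, treated wild type gains YFP-associated internal signal, and treated negatives do not. Drop those where established positives fail or negatives copy them. Blank untreated edges should never trigger exclusion by themselves.

Then compare background-subtracted internal antibody/YFP ratios between zones, describing the result as phosphorylation detected after trapping. The drug could induce phosphorylation and epitopes can be masked, so this is not necessarily the resting distribution. Published support is thin enough that your own controls should decide whether the approach suits your protein.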